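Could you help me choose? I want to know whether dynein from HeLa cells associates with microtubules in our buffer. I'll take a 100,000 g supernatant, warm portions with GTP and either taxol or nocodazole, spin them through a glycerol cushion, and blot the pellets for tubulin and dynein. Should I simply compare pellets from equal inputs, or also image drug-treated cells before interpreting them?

You are reading everything in a pellet as microtubule-bound, so it is fair to ask what else is there. Such a reading goes wrong when a second structure is collected and its cargo changes with treatment. In cells extracted on the dish, for instance, nocodazole lowers tubulin yet raises dynein, apparently because the motor gathers on the retained nuclear envelope.

That requires nuclei in the sample. Your starting supernatant has none, and the drugs go in afterwards, so there is no nuclear envelope to recruit dynein or carry it into the pellet. Images of cells would not help you interpret these tubes.

Compare the pellets directly, loading the same proportion of each. If tubulin and dynein are both plentiful with taxol and scarce with nocodazole, read that as microtubule association in the usual way.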